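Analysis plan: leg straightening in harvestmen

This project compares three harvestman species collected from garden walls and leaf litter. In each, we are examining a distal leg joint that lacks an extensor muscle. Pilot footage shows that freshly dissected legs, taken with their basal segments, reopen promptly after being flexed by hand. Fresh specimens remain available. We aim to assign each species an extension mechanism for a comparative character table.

No species will be scored from whole legs. Where the coxa narrows enough to retain hemolymph, flexion can itself generate the pressure that reopens a joint, so similar footage may conceal different mechanisms.

For every species, we will examine the coxal aperture in specimens freshly killed with ethyl acetate and held in buffered saline. Equal bends will be filmed in this order:

1. The leg is tested in place, at resting and raised body pressure.
2. It is detached with its coxa and flexed repeatedly, with order logged to reveal leakage.
3. The coxa is removed.
4. Both segments flanking the joint are severed halfway along and left unsealed.
5. If extension persists, the membrane on the flexing side is cut and the hinge preserved.

Stages 3 and 4 determine the score. Abrupt slowing followed by failure of the isolated joint will be coded as probable local hydraulics. Rapid extension after isolation will be coded as elastic, with the membrane implicated if stage 5 abolishes it.

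These criteria derive from limited observations of millipedes and centipedes. Scores will remain provisional until checked against torque-angle curves at set pressures.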